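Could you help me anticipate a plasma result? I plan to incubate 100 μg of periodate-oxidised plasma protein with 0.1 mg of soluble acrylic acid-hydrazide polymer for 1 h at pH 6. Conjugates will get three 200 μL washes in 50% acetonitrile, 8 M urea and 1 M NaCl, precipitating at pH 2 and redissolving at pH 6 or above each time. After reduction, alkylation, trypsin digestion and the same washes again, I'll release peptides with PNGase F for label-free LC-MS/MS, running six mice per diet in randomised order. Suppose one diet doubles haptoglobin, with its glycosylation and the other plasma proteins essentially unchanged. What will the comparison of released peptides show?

Your comparison depends on the released peptides tracking the amount of each glycoprotein, so I would first consider carryover. Albumin is abundant, and some could stick to the polymer or come down with it at pH 2. To hide a twofold change, though, it would have to swamp the haptoglobin peptides or suppress them differently between diets. Redissolving the polymer frees trapped material, while acetonitrile, urea and salt disrupt the main noncovalent interactions. You also repeat the washes after digestion, when most unattached peptides will stay soluble in acid. Some albumin peptides will probably remain, but they should be similar in both groups and distinguishable by mass and retention time.

The other question is whether the polymer could saturate and flatten the difference. As a rough estimate, if a tenth of its units carry hydrazide, 0.1 mg provides over 100 nmol of groups, against about 1 nmol of glycoprotein, each molecule needing only one attachment. Haptoglobin is also a small share of mouse plasma protein, so doubling it barely changes the competition or your fixed protein load. Capture need not be complete, provided the fraction captured is similar.

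You should therefore see haptoglobin's formerly glycosylated peptides rise together by about twofold, or one log2 unit, with other glycoproteins' peptides near a ratio of one. They will carry the +0.984 Da conversion of asparagine to aspartate. Baseline haptoglobin can be low in healthy mice, so take the ratio from peptides measured clearly in both groups.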